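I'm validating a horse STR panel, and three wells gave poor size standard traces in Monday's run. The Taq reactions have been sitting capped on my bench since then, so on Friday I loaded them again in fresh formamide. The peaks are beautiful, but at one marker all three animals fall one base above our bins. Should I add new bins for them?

Reamplify those three before changing any bins. Taq left in a finished reaction can add a second untemplated base after the usual A, and four warm days can convert the whole peak. Formamide at loading cannot reverse that.

Inject the new products immediately. If they land in the existing bins, discard Friday's calls, and consider real variants only if the offset persists. Protect the leftovers right after cycling by freezing at −20°C, adding three volumes of formamide, or bringing EDTA to about 3 mM. Refrigeration only slows the addition in susceptible assays.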